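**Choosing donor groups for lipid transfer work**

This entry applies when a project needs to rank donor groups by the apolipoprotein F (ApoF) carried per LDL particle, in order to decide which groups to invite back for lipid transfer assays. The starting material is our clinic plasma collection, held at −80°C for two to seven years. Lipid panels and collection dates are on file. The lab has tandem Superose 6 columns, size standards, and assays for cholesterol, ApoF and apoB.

The usual ranking uses ApoF in the LDL fractions, but after years in the freezer most of that protein has detached and runs near 96 kDa. Every group could look depleted.

1. Compare groups with matched storage times, because the shift is progressive.
2. Fractionate 250–500 µL of filtered plasma and measure ApoF from ahead of LDL to beyond albumin, so that the released protein is captured.
3. Identify peaks using cholesterol and size standards, and divide them at the ApoF valleys to limit misassignment. Total concentration times volume for each.
4. **Add the 96 kDa amount to the LDL amount.** Omit the 470 kDa HDL-associated peak, which seems unaffected by storage.
5. Divide by apoB from the entire LDL peak, both in moles, because the released ApoF came from all the particles. Rank on this ratio.
6. Compare all three peaks with unfractionated plasma to confirm losses below about 10%.
7. Treat close rankings as unresolved, since this reconstruction has little validation. Fresh plasma from returning donors provides a direct check.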